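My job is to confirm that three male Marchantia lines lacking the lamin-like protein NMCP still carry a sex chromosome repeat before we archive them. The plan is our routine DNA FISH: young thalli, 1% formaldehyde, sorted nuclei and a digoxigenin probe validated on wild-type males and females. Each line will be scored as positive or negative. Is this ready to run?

Probe specificity is the obvious worry, but validation on both sexes covers that. I am less comfortable inferring absence from failed binding in structurally altered material, because something buried gives the same reading as something missing. Lipid-anchored proteins offer an example: when they clump, some fail to enter a detergent layer and seem anchorless, probably because the lipid is tucked inside.

My repeat could be similarly out of reach in crosslinked chromatin. That explanation is unproven, but fixation that suits wild type can leave NMCP knockouts with no signal from this repeat, despite its copy number. I might discard three good lines.

So I will change the fixation first, starting at 0.1% formaldehyde, which recovers the mutant signal and preserves the compact, peripheral wild-type spot. I will run 0.3% and 1% alongside in both genotypes, at a constant time and temperature, and count intact nuclei with signal. Any line that stays blank gets chromosome spreads fixed in 3:1 ethanol and acetic acid. A signal there would mean that the repeat is present and my preparation needs adjusting.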